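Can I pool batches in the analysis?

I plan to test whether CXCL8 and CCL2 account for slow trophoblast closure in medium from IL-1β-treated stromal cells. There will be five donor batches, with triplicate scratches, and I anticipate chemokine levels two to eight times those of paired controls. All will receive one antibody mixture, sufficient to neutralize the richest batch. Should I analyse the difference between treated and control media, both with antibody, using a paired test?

Best answer. Before choosing a test, notice that your correction also strips the reference of something it normally has. If that signal is useful in moderation, removing it depresses both groups. They can then agree perfectly without either being healthy.

Your mixture could leave every batch, including the controls, short of chemokine. A vanishing difference would look like rescue, while comparison with untreated wells could suggest that the chemokines don't matter. Neither reading would be safe.

The probable explanation for such overshoot is that trophoblasts need baseline CXCL8 and CCL2 and are slowed only by the surplus. Titrate the antibodies alone and together in both media, using twofold steps around 0.125 to 2 µg/mL and IgG-matched isotypes. Choose the lowest rescuing dose that doesn't slow the control, and repeat for batches with different loads. From percentage closure, calculate rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Then confirm those doses in fresh scratches and analyse one value per donor.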